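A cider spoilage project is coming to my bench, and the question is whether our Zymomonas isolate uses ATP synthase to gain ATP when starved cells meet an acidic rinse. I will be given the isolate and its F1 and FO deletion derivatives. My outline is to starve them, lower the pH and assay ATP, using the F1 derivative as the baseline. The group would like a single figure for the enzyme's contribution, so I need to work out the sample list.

The ATP I extract will be the balance of everything that makes and spends it in the cell, and a deletion may shift more than one of those processes. In starved Z. mobilis ZM4, losing F1 removes the rise after acid, but also leaves only a weak fold rise after glucose, where glycolysis does the work. Losing FO leaves a response to both. My intended baseline could therefore be missing more than the synthase.

That is established for ZM4 under one starvation protocol, and our isolate may behave differently. My list needs three strains with two pulses each, acid and glucose.

I'll borrow the ZM4 conditions of three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate, then 5 mM glucose for the parallel portions. I need absolute ATP per biomass on both sides of each pulse. A derivative that rises less and ends lower than the isolate on glucose gets flagged as impaired, while a normal response still won't license subtraction.

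The group will get six uncorrected traces in place of one figure. If the acid response disappears without F1, my summary will read "consistent with synthase activity".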